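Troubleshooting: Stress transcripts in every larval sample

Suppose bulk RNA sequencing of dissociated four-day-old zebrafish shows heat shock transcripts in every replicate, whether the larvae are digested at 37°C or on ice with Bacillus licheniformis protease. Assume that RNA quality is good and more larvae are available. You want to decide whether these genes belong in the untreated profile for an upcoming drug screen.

The usual approach treats the cold sample as the baseline, but larvae digested on ice still transcribe heat shock genes, plus genes peculiar to that protocol. Warm digestion causes stress transcription, and the odds are that cold digestion does too, so comparing them can hide a common response.

To diagnose the problem, first add immediately homogenized larvae. Then run replicate digests with and without 10 mM 4-thiouridine for 30 minutes in darkness, labeling intact larvae in parallel. Alkylate the RNA with iodoacetamide and sequence it. Count T-to-C conversions at base quality 20 or higher, excluding positions with over 25% mismatches or under ten reads. Suspect genes with a larger converted fraction than in labeled intact larvae, and trust negatives only when other genes carry label.

For affected genes, try removing labeled molecules and check whether expression moves toward the homogenate before paying for a new protocol. Leave the shared transcripts out of the untreated profile until intact larvae confirm their levels.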